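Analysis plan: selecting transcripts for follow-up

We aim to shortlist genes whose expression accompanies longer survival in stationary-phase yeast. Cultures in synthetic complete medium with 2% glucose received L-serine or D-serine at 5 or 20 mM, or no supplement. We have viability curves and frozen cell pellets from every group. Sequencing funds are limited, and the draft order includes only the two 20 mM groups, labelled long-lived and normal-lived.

Before assigning those labels, we will calculate D minus untreated and L minus D in mean lifespan at each dose, with confidence intervals. Although D-serine cannot replace the nutrient, it can extend lifespan at 10–30 mM, less than L-serine does. The draft could therefore compare two long-lived groups and cancel out shared expression changes. We will sequence untreated pellets as the baseline and compare each isomer with them. Evidence for the threshold is limited to one strain and medium, so our curves must establish whether 5 mM offers an L-only response.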